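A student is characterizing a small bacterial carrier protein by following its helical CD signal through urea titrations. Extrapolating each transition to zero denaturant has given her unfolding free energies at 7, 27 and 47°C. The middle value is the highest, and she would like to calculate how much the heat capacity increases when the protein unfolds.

Let Ts be the kelvin temperature where unfolding entropy vanishes. Constant ΔCp gives ΔS = ΔCp ln(T/Ts) and ΔH = ΔHs + ΔCp(T − Ts). Therefore ΔG = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], whose second derivative is −ΔCp/T.

For three temperatures spaced by h, it follows that ΔCp ≈ T(2ΔGmiddle − ΔGcold − ΔGwarm)/h². With her spacing, an excess of 1 kcal/mol in the cold value subtracts about 0.75 kcal/mol/K, yet leaves no residual because there are three adjustable parameters.

Such an excess is possible because each ΔG is inferred assuming two states, an assumption that can fail on cooling. Wild-type E. coli RNase H shows a cysteine-dependent plateau below 15°C despite reductant, though how widely this applies is unknown.

Detection therefore requires spare temperatures on the same construct. She should add 12, 20, 34 and 41°C, replicate throughout, fit from 20°C upward, and predict the colder values. Those that agree within replicate and prediction uncertainty stay in. A systematically high range is excluded and reported, and ΔCp should rise and then stabilize as the cutoff passes above it.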